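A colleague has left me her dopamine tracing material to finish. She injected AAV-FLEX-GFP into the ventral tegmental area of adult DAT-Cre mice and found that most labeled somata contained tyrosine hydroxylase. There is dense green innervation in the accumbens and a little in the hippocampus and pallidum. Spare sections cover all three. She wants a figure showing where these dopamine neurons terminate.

Those faint fields need more than GFP behind them. FLEX can leak, and neighboring GABA and glutamate neurons also project far, so good soma counts cannot vouch for distant fibers.

I'll stain each field for GFP, dopamine transporter and tyrosine hydroxylase, remembering that the latter also marks noradrenergic axons. In confocal stacks, marker signal must follow the green fiber itself across planes. Only fields passing that test enter the figure, and unmatched fibers remain unconfirmed. Not knowing the leak here, I'll measure colabeled over total GFP length per region and animal.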